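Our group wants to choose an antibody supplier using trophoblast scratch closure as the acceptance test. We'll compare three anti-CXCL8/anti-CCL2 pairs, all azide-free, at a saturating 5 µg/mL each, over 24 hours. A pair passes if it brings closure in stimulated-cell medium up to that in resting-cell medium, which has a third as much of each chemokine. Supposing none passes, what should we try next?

Your test assumes that better inhibition always gives better recovery. That fails for any process that depends on a moderate amount of the thing being inhibited. Recovery then occupies a window, and an efficient inhibitor can pass right through it.

Here the target is closure in resting medium, where both chemokines are still active. At 5 µg/mL, good antibodies could push the cells well below that level of signalling. You might reject all three pairs for working thoroughly, and raising the dose would not help. Trophoblasts appear to be slowed both by surplus CXCL8 and CCL2 and by losing their normal supply, though nonspecific antibody effects haven't been excluded.

So go down in dose, with the aim of neutralizing the surplus alone. For each supplier, run 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, singly and paired, in both media. Include isotype at matching total IgG and a serum positive control. Express rescue as the closure gained over isotype in stimulated medium, divided by the gap between the two media with isotype.

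Compare suppliers at their own best doses, meaning the lowest that approaches full rescue without slowing resting-medium cells. Rescue that vanishes higher up, with slowed controls and inert isotype, would suggest over-neutralization. If you see only slowed controls, test lower and in-between doses before rejecting that pair.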